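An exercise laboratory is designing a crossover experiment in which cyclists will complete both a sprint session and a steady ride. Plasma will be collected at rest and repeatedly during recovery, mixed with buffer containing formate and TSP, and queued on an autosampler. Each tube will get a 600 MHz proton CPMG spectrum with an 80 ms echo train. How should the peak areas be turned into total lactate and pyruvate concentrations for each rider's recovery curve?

Begin with what the pulse sequence records. CPMG suppresses protein signals by letting them decay before acquisition, and metabolite signals decay during that interval too. Interaction with protein shortens a metabolite's T₂, so less of its signal survives. Plasma concentrations taken straight from areas are therefore commonly up to 30% low, and for some compounds half is missing. Using riders as their own controls does not recover absolute amounts.

The loss leaves a measurable trace. Relaxation contributes 1/(πT₂) to a line's full width at half maximum, so a signal that decays faster also gives a wider line. The task is to isolate the width that protein adds.

First, find the width each line has without protein. Run well-shimmed, protein-free lactate, pyruvate and formate under matching conditions. Call a metabolite's width W₀ and the formate width F₀, both in Hz.

Second, allow for field homogeneity, which varies along the autosampler queue. If formate has width F in a plasma tube, the shim contribution is S = F − F₀.

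Third, measure the metabolite's width W in that tube, using a single line of the lactate doublet. The unexplained remainder is B = W − S − W₀.

Fourth, calculate the visible concentration, allowing for proton count and dilution. Formate can serve as the reference, whereas TSP itself loses signal to albumin.

Finally, convert width into recovered signal. The reasoning above explains why the two are linked, but the coefficients are empirical and belong to this field and echo train:

Total = visible concentration × (0.567 × B + 0.9984)

If B were 0.30 Hz, a visible 6.0 mM would become 7.0 mM. Such estimates fall within about 10% of the total for resolved peaks.

Use another assay wherever pyruvate is undetectable or badly overlapped, and draw the curves after calculating a separate factor for each metabolite at every time point.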